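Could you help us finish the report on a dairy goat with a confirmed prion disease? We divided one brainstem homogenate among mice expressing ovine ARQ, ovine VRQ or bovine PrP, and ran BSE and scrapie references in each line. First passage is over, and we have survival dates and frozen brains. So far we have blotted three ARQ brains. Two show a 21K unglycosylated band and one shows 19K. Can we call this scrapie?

Not yet. The recipient helps determine band size, so even reference goat BSE gives 21K in some ARQ mice, while scrapie can give 19K. Base the call on transmission across hosts together with the blots.

Blot every positive brain separately, and count 19K, 21K and mixed patterns against that line's own references.

Next, drop negative mice lost before day 100 and multiply each line's fraction positive by a score for the mean survival of its positives. Use 1.00 below 200 days, 0.83 for 200–299, 0.67 for 300–399, 0.50 for 400–499, 0.33 for 500–599 and 0.17 thereafter. If this efficiency is lower in VRQ mice than in both other lines, flag the isolate as BSE-like.

Then examine the bovine PrP brains. BSE is mostly diglycosylated there, whereas scrapie-derived 19K is much less glycosylated.

Exclude BSE only if both profile and blots support scrapie. Conflict, or poor transmission everywhere, is inconclusive. The evidence is thin, low titre can distort the profile and mixtures are untested, so check that your references behave as expected.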